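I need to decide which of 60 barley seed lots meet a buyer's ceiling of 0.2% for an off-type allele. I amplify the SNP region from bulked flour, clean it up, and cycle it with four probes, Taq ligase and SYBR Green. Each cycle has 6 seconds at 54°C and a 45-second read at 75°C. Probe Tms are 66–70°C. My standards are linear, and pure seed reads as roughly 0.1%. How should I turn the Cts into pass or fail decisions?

First establish that you can quantify 0.2%. Your pure-seed signal may partly arise during the read, when ligase appears to join probes even above their predicted Tms. Ten unnecessary seconds can roughly triple your limits while the standards remain linear.

Before grading anything, compare 45 seconds with the shortest read your cycler performs reliably, perhaps 15–30 seconds. This comparison matters because the supporting evidence comes from a single SNP. Also confirm that each strand has one probe near 65–67°C and its neighbour near 69–70°C.

At each timing, run standards and about 25 pure-seed samples. Fit Ct = a + b × log10(frequency). From the pure-seed mean Ct, m, and standard deviation, s, calculate 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. Adopt the timing with the lowest limits and verify it on known genomic mixtures.

If the quantification limit is below 0.2%, rerun the lots in replicate. Pass those confidently below the ceiling, fail those confidently above, and retest the rest. Otherwise, withhold borderline verdicts.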